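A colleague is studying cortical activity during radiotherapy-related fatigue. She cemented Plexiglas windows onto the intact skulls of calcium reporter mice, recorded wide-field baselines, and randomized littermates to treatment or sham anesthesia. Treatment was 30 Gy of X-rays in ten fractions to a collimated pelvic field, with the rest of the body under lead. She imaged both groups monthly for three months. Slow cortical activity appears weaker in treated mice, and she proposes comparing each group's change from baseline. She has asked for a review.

Her design is sound. Before-and-after imaging becomes doubtful when a course of X-rays passes through an installed Plexiglas and cement window. The window may lose clarity in treated animals alone, which neither baselines nor shams can correct. Although evidence for that damage is limited, it is a reason to implant after cranial irradiation. Here the beam went to the pelvis and the head was shielded. The windows received no meaningful share of the treatment dose, so she should keep her baselines and proceed.

1. Apply the usual quality checks to raw fluorescence, reflectance, focus and motion. Use the same exclusion rules in both groups, with treatment labels hidden.
2. Register each mouse's sessions to a common map, and retain the cortex visible at every visit.
3. Calculate ΔF/F and correct it for hemoglobin absorption, since changes in blood volume alter the fluorescence reaching the camera.
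4. Select comparable periods of quiet wakefulness. Fatigued mice may move less or doze more, and both affect cortical activity.
5. Compute power in bands chosen beforehand, such as 0.5 to 4 Hz. For every mouse and follow-up visit, take the logarithm of follow-up power divided by baseline power.
6. Compare those changes between groups using a model with treatment, visit, their interaction and a random intercept for mouse. Report confidence intervals, and count animals as the replicates.

The baseline accounts for stable differences between mice, such as indicator expression. The shams account for repeated anesthesia, handling and the ordinary aging of animals and implants, which both groups share.

If the decline is greater in treated mice, she can report it as an effect of pelvic irradiation on cortical activity. How treatment at a distant site produces that effect is a separate question. She needs neither a new cohort nor a different order of surgery.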